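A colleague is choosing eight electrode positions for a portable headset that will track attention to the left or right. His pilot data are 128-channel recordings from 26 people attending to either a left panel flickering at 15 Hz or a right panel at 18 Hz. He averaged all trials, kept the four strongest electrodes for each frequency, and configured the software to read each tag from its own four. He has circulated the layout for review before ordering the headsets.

Hold the order until the attention difference has been mapped. This layout finds the flicker, but the headset needs positions where the signal changes with attention. Those can be ipsilateral to a panel whose response peaks contralaterally, so the software could be reading each tag from the less informative hemisphere. Averaging all trials does not protect against that.

Return to the full montage and calculate each condition's evoked power, |mean(F)|², from the trials' complex Fourier coefficients F. Subtract unattended from attended for each person and panel. Then run a cluster-based permutation test, adding up adjacent paired t-values of like sign that pass p < .05. Build the null distribution from the largest absolute sum in each of at least 1,000 random sign flips of people's whole maps, and correct for two tags.

Choose positions within the significant clusters, treating their edges as approximate. Estimate the usable modulation as (attended − unattended)/(attended + unattended) in amplitude, selecting each person's electrodes from the other 25.

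The cost of using peak electrodes is not established, and the effect here may prove contralateral. Calculate the same index for his original layout before deciding.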